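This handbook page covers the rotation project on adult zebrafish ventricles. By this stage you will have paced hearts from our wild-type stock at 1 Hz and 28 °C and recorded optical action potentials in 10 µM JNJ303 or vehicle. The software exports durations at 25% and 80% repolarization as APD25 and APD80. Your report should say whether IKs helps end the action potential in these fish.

1. Leave APD80 prolongation unassigned at first. JNJ303 barely inhibits zebrafish Kv7.1/KCNE1 at this dose, so its effect is probably off-target.
2. Calculate APD80 − APD25 per heart and compare its change with time-matched vehicle. IKs block should stretch this late phase, although small changes can escape detection.
3. Give fresh hearts 10 µM E4031 for 30 minutes, confirm stability, then add JNJ303 without washout. Removing IKr should magnify an IKs effect.
4. Credit IKs only if both tests and channel potency agree. Report a purely early delay as suggesting another target.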